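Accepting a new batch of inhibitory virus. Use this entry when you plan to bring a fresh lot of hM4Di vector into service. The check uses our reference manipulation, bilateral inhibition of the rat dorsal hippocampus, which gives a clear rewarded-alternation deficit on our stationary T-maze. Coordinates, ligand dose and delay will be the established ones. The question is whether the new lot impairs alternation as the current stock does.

Most people would simply repeat the usual stationary-maze test, and here that is correct. The time to distrust it is when asking whether a circuit contributes to memory at all. Inhibition of the dorsal subiculum, or of the pathways linking the subicular region and anterior thalamus, can pass unnoticed unless the maze is rotated between sample and choice. Our reference effect is already plain with the arms in place, so a working batch should reproduce it there.

1. Inject one group with the new lot and another with control virus, matching the established titre and volume. Base group sizes on the reference effect, so that a failure will be informative.
2. Allow the usual expression period, because testing early can make a good lot look weak.
3. Train standard alternation for eight trials a day over at least 12 days. A drop is easiest to see against stable performance.
4. On each trial, force the rat into one arm for food, return it to the start, and reward the opposite arm after the established delay. Leave the maze and landmarks in place, since changing the task would confound the comparison between lots.
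5. Test both groups under ligand and vehicle in counterbalanced order, scoring blind. This separates inhibition from practice and from effects of the ligand itself.
6. Estimate the virus-by-drug interaction and compare its size with the reference deficit. A lot that gives a much smaller effect may be unsuitable even if that effect is significant.
7. Examine expression and placement histologically, so that a misplaced injection is not blamed on the vector. If the deficit is missing, check these and the ligand preparation first.

Run the check on the stationary maze alone, and release the lot if it gives the expected expression and the familiar deficit.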